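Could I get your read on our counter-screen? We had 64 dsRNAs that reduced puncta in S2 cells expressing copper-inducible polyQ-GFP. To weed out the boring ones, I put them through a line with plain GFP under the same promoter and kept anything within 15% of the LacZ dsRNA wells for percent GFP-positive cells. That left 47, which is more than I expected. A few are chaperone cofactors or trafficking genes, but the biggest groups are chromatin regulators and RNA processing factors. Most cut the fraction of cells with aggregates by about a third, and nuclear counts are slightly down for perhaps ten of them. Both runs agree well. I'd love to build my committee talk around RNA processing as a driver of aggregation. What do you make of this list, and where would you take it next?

I suspect many of the 47 simply lower transgene expression. Percent GFP-positive barely changes when bright cells get dimmer, whereas aggregation depends steeply on polyQ concentration. Chromatin and RNA processing factors are just what would slip through.

First, reanalyse the counter-screen for background-subtracted median GFP intensity per cell. Your LacZ dsRNA could itself lower GFP through an off-target match, making the filter too lenient, so compare it with no-dsRNA wells and an unrelated control dsRNA, all induced identically. If only LacZ is low, replace it and retest in both lines. Then check the survivors for polyQ-GFP mRNA and total protein, including the insoluble fraction.

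The best test is a copper titration in cells given a validated control dsRNA, plotting aggregation against polyQ-GFP level. Real modifiers will fall below that curve. Confirm those with non-overlapping dsRNAs, starting with the chaperone cofactors and trafficking genes and flagging the ten with lower counts.

I wouldn't headline RNA processing unless it holds at matched expression. For now, build the talk around separating expression effects from aggregation effects.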